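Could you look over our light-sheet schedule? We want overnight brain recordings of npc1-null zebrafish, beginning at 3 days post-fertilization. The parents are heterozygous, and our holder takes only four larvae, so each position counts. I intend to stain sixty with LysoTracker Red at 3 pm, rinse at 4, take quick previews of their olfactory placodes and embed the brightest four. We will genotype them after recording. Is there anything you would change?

Put a two-hour wait in dye-free water ahead of those previews. At 4 pm, normal larvae will be nearly as fluorescent as mutants, and even your top four could include siblings. Better optics will not fix that. Mutant placodes stay lit for hours while the others dim, so the choice becomes much clearer later.

To keep your microscope slot, start at 12:45. Give the clutch and a separate dish of known wild types one hour in 1 µM dye, shielded from light. Wash three times, then leave both in fresh egg water in a dark 28.5°C incubator until about 4.

Preview the wild types first, using 0.16 mg/ml tricaine. Should their placodes still be bright, replace the water in both dishes and delay. Otherwise, screen the clutch at identical settings and embed four with strong remaining signal. Around fifteen of your sixty should qualify, and a much higher count suggests they need longer.

Do keep the final genotyping. Support for this timing comes from a single null allele, and yours may behave differently.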